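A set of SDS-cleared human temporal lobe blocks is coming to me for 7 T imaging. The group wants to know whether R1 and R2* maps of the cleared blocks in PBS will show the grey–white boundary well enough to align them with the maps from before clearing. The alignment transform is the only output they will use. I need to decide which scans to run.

I expect faint contrast and much larger blocks. That combination would be a trap if anyone wanted to say how much contrast lipids had supplied, because lipid content and volume change together during clearing. For that question I would also scan after shrinking the tissue in thiodiethanol.

Here, though, only the transform will be used. Either the boundary is visible enough in PBS or it isn't, and the reason it faded has no bearing on the answer. A buffer scan shows exactly the state they want to register.

So I'll equilibrate the blocks in PBS, remove bubbles and map both rates, with a field of view large enough for the swollen tissue. I'll compare the grey–white difference with the noise, try a registration that allows for expansion, and check it against landmarks that I left out of the fit. If the boundary is too weak, I'll say so and turn to surfaces and vessels for alignment. I'm going ahead in PBS alone.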